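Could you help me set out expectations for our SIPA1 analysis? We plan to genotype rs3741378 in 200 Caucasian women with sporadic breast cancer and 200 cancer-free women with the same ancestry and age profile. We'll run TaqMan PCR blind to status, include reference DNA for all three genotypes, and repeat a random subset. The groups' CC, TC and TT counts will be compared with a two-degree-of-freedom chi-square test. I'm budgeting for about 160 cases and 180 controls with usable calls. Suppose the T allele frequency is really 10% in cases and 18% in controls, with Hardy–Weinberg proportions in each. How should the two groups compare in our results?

Cases should have fewer T carriers than controls, about 19% versus 33%, and the difference will probably be significant.

Among 160 cases, expect roughly 130 CC, 29 TC and 1 or 2 TT. Among 180 controls, expect roughly 121 CC, 53 TC and 6 TT. The odds ratio per T allele is about 0.5. These proportions give a chi-square of about 8.8 on two degrees of freedom, or P of about 0.01.

The TT cells have expected counts under the null of only about 3.5 and 3.9, below the customary five. That is too mild a shortfall to make the test misleading here. Most of the statistic comes from the well-populated CC and TC cells, and pooling TT with TC still gives P of roughly 0.004. An exact test should lead to the same conclusion.

Your power at the 5% level is roughly 75%, so sampling variation will leave about one such study in four short of significance, but you should expect to find T associated with lower breast cancer risk.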